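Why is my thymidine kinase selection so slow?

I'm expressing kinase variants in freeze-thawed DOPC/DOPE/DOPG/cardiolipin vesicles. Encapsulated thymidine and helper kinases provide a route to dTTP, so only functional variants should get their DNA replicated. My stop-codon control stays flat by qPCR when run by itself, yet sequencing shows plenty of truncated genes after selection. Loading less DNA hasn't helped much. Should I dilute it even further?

Further dilution is the standard fix, but it only addresses co-encapsulation. Phosphorylated products can still travel between vesicles and feed your truncated variants.

Try 30 mol% cholesterol to tighten the bilayer. Make functional and stop-codon vesicles separately, pool them 1:1 after their last thaw, and keep unpooled controls, all with external DNase. If template-specific qPCR shows the stop-codon DNA amplifying more when pooled, you have cross-feeding.

Run replicates of both membranes and favor the strongest enrichment with usable yield. That check matters because cholesterol helps only partly, and its benefit for your enzyme is unproven.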